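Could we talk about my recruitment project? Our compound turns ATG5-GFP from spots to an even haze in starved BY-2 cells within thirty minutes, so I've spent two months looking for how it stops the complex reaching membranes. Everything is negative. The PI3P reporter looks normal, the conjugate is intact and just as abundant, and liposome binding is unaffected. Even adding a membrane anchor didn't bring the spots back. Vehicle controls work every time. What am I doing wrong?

Your technique sounds fine, but the complex may never have left the membranes. Protein spread over tiny stalled phagophores or the ER can look cytosolic, and a failure to cluster or expand would explain your negatives, including the anchor.

- Test this first in cells treated exactly as for imaging. Spin detergent-free, cleared lysates at 100,000 g and compare pellet ATG5 with and without compound, normalised to a membrane marker. Float the pellet to exclude aggregates.
- Check ATG8 lipidation on a 13% gel with 6 M urea. If ATG5 stays while ATG8-PE falls, the block probably follows membrane binding, at or before lipidation. If both persist, suspect assembly.
- Cross-check by FRAP against free GFP and your anchored construct. Slow recovery supports retention, without identifying the membrane.
- If ATG5 is soluble, the initiation sites themselves may be disappearing. Image ATG1 or ATG13 and check for TOR reactivation. Your PI3P reporter mostly sees endosomes, so it could miss this.

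I'd pause the binding assays and film a washout with an ER marker to see where spots return.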